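A measurement that responds to two things can credit one with the other's work. Heat-set legume protein gels containing calcium can crush easily, suggesting a feeble protein network. The probable culprit is trapped air, which heating expands into voids. Measuring stiffness under tiny deformations and inspecting cut faces helps to separate network from holes.

**Exercise.**

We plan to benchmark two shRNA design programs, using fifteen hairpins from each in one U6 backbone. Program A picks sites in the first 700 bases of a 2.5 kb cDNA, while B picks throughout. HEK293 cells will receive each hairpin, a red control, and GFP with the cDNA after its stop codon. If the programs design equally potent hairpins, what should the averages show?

**Solution.** The two sets differ in something besides design quality, and if that also moves the readout, equal quality will give unequal scores. Fluorescence loss corresponds to gel hardness, potency to network strength, and distance from GFP to the voids.

Long inserts, around 1.5–3 kb, can make good hairpins seem mediocre, and sites far from the GFP junction tend to leave more fluorescence. Expect A to lead, by an unpredictable margin, and B to be unfairly blamed.

Unlike voids, this influence has no visible defect to inspect, and its mechanism is uncertain, so change the assay. Build overlapping reporters of about 400–650 bp, with boundaries that put both programs' sites similarly close to GFP. Measure each hairpin on its own fragment, normalise to that fragment's empty-vector control, and only then compare the averages.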